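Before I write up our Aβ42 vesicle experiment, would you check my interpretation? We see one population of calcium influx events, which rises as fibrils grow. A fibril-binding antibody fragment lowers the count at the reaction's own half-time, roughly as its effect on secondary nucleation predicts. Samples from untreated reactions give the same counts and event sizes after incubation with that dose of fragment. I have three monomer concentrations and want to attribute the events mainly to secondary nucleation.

A hasty verdict of “origin unresolved” would discard a sound result. That caution is needed when an inhibitor may neutralise existing oligomers, particularly when activity falls further than the kinetics predict. Your fragment leaves the activity of preformed material unchanged, so you can read the reduction as reduced formation.

Proceed with the ordinary fit. Obtain free monomer m and fibril mass M from your aggregation curves, and use event counts within the assay's linear range as oligomer abundance O. Fit dO/dt = k₁m^p + k₂m^q·M − k₃O across all three concentrations, sharing the rate constants and the reaction orders p and q. Then fit the fragment series with its own m and M, letting only the secondary constant k₂ change. Check the residuals, and compare the integrals of the two production terms.

If the secondary term dominates, as the timing and inhibition indicate, report that these oligomers form mainly by secondary nucleation. The conclusion covers the species active in your vesicles and allows for a minor primary contribution.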